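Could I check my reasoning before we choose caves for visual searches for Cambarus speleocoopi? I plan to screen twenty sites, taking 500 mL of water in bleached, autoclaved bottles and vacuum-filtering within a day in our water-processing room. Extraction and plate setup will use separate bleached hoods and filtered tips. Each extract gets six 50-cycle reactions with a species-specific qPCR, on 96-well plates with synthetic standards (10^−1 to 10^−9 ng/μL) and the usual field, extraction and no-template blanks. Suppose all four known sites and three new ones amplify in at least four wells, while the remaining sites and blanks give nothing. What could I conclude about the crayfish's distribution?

A 50-cycle qPCR can detect a few molecules, and your top standard probably holds hundreds of millions per microlitre, so my first thought is whether carryover could create three new sites. Stray template during plate setup should give scattered wells, though, without regard to site. You would have at least four of six at each positive site, and nothing in 78 wells from the other thirteen. Contaminated bottles or extracts could give consistent replicates, but that would have to happen three times despite bleaching and separate work areas, while missing every field and extraction blank. That seems unlikely enough to set aside.

So I'd conclude that C. speleocoopi DNA is present at seven sites, and that the crayfish very probably lives in the three new caves or in water draining into them. Finding it at all four known sites suggests useful sensitivity, although the thirteen negatives mean not detected on that visit. I'd put the three new caves first for visual searches, working upstream from the sampling points.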